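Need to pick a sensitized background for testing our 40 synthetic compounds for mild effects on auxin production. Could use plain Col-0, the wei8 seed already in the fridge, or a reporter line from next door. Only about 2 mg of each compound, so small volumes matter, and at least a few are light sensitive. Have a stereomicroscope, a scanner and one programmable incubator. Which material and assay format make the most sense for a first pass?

I would use wei8, with Col-0 alongside, and grow them in the dark on ACC in 24-well plates. Losing TAA1 leaves wei8 with little spare capacity to make auxin, so mild inhibition should show more readily. ACC shortens roots through local auxin production, so an inhibitor makes them longer, which is easy to distinguish from toxicity. Darkness also protects your compounds.

1. Make 20 mM stocks in DMSO and freeze them in dark aliquots. At a molecular weight of 300, 2 mg gives about 330 µL, and each well needs at most 0.5 µL.

2. Pilot both genotypes on 0, 0.2, 1 and 10 µM ACC, with and without 1 to 10 µM L-kynurenine as a known inhibitor. Choose the ACC dose with the clearest kynurenine response. Because wei8 is already partly resistant, Col-0 may offer the wider window, in which case make it your main line.

3. Use 0.5 mL per well of half-strength MS with 1% sucrose and 0.8% agar. Add compounds to cooled medium under dim light at 2 and 20 µM, in duplicate, with 0.1% DMSO throughout. Put solvent and kynurenine controls on every plate.

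4. Sterilize the seed, chill it for three days and give it a few hours of light before it meets the compounds, so that it germinates evenly. Sow about ten per well, wrap in foil and grow for three days at 22 °C.

5. Lay the seedlings on an agar plate, scan them and measure roots and hypocotyls in ImageJ.

Retest hits across a dose range, without ACC, and with roughly 10 to 30 nM IAA. Reversal by IAA supports an effect on auxin supply, though transport inhibitors can also score here, and long hypocotyls suggest blocked ethylene signaling. Compounds that raise auxin should shorten wei8 roots instead.

For light-stable hits, try the ACC-free retest on small vertical plates, with three days of darkness followed by four of continuous light. This can make wei8 roots wander and their meristems degenerate, so a compound that raises auxin may partly rescue them. Check untreated wei8 against Col-0 first, since the strength of the defect is uncertain and a severe one leaves little room to detect inhibitors.

The reporter is better for follow-up, or as the first pass if you mainly expect increases, but it shows auxin response, so confirm your best hits by measuring IAA.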